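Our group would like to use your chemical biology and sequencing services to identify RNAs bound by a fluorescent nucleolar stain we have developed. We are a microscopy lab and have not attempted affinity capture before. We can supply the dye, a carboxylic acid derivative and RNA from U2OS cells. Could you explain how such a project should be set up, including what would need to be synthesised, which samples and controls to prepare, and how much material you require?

We would recommend converting your dye into a photocrosslinking probe, capturing the RNAs it labels, and identifying them by sequencing. Covalent capture permits stringent washing, which matters because many nucleolar dyes bind RNA fairly indiscriminately.

The synthesis is normally one amide coupling between your acid and a linker bearing an amine, a diazirine and an alkyne. The small alkyne lets us add the capture tag after crosslinking. This costs some material, but a built-in tag such as desthiobiotin, or its linker, can capture enough unrelated RNA to obscure real targets. We would also need a control probe with the same linker, either alone or on a related dye that does not stain nucleoli. Before any capture, you should confirm that the probe reproduces the original staining, since the linker can change localisation. If you have not already done so, check that RNase removes the signal in permeabilised cells, as the dye could be binding protein or DNA.

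For a pilot, please allow 5 to 10 mg of the acid, 2 to 5 mg of the parent dye, and about 150 µg of DNase-treated total RNA with a RIN of at least 8, shipped on dry ice. Extract from whole cells by a method that retains small RNAs, so that snoRNAs are included. Three independent cultures giving 50 µg each would be ideal. Please also send the structures, spectra, solubility and working concentration, because strong absorption near 365 nm can interfere with crosslinking.

Each replicate would be divided among probe, control probe, probe with excess parent dye, and probe without UV, at 5 to 10 µg each, with an input sample retained. After irradiation, we would attach biotin and capture on streptavidin. We would check by qPCR first, then sequence at roughly 30 million reads per library. We would omit rRNA depletion initially, since rRNA and its precursors are your likeliest targets.

Purified RNA shows what the dye can bind, but lacks the proteins and organisation of the nucleolus. To establish what it binds in your images, the next step is to crosslink in live cells at the staining concentration, starting with one 10 cm dish per sample.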